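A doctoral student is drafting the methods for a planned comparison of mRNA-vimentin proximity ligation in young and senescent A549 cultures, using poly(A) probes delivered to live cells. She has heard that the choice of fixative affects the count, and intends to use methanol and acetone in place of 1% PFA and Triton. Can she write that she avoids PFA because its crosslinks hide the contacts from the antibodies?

Question 1. What can she state outright?

Methanol with acetone gives more ligation signal than 1% PFA with Triton, even in microtubule-stabilizing buffer. Probe volume and vimentin staining are similar, so neither can guide the choice.

Question 2. Can she blame hidden contacts?

She can offer that only as a candidate, alongside PFA disrupting contacts and solvents easing reagent entry or settling RNA onto filaments.

Question 3. What should she do?

She should give both cultures 10 minutes of methanol and 2 of acetone, report relative values, and cite the higher signal as her reason.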